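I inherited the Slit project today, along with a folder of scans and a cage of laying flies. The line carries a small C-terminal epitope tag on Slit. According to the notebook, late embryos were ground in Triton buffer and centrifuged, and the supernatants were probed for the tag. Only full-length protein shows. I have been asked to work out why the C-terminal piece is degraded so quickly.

I can't infer degradation, or how much cutting occurs, when the piece may never have reached the gel. Other groups get conflicting results, and nobody knows why: about 80 kDa without collagenase, or about 40 kDa after it. I'll check both regions myself, allowing for the tag, and reprobe for the N-terminal fragment as evidence of cutting. If the tagged piece is still missing, I'll blot the dissociation medium and the insoluble pellet boiled in SDS. I'll also incubate dissociated cells with and without collagenase, blotting supernatants and pellets to test for matrix retention.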